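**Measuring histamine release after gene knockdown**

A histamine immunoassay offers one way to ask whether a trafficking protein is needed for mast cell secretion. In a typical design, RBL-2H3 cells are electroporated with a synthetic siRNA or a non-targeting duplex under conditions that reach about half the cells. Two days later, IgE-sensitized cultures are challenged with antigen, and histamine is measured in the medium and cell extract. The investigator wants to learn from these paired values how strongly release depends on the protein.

Cells that escape delivery release histamine normally, and the immunoassay pools their output with that of the depleted cells. A substantial defect can therefore appear about half its size. Brief antibiotic selection reduces this dilution within the lifetime of a transient knockdown.

Because siRNA confers no drug resistance, co-electroporate each duplex with an empty plasmid bearing a mammalian neomycin-resistance cassette. Begin with at least double the usual cell number. Allow 24 hours of recovery in complete medium, followed by 24 hours in 0.6 mg/ml G418. The non-targeting control must receive the same plasmid and drug exposure. Wash off dead cells, replate equal viable numbers, sensitize and challenge. Report released histamine as a fraction of released plus cellular histamine, with unstimulated wells for each duplex.

Support for such rapid enrichment is narrow, and its mechanism is unknown. Verify it locally with an EGFP resistance plasmid, comparing selected and unselected cultures by flow cytometry, and confirm knockdown by immunoblotting. Expect around a tenth of survivors to remain negative, and probably more when initial delivery is poor.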